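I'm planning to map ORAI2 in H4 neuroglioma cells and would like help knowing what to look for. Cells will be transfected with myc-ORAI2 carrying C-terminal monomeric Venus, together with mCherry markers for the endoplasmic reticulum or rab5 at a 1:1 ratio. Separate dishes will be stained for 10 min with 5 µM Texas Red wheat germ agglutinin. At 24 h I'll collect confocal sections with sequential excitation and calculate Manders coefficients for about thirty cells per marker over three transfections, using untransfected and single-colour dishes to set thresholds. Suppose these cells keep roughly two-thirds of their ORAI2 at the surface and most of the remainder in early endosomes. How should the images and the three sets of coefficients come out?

Your green signal reports where Venus is, so the first question is whether the fusion behaves like ORAI2. The tag is large, but it is monomeric, and Orai channels generally tolerate fluorescent fusions and reach the surface. The C terminus also faces the cytosol, so endosomal acidity will not quench it. To reverse your result, tagging or overexpression would have to strand much of the protein inside. That is unlikely in moderately expressing cells, so avoid the brightest ones and any with swollen rab5 vesicles.

Manders coefficients measure signal falling in marker-positive pixels, which includes structures too close to resolve. In thin parts of an H4 cell, one section contains both surface membrane and ER, and your threshold controls will not remove that overlap. Even with no ORAI2 in the ER, its coefficient could reach a few tenths. Use sections through the thicker cell body, and compare against a slightly shifted marker image to estimate chance overlap. Wheat germ agglutinin can also enter endosomes in warm, live cells, although ten minutes should leave it mostly at the surface if you image promptly or stain cold.

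You should see a green outline that follows the agglutinin, plus internal puncta that largely coincide with rab5, without a convincing reticular network or nuclear envelope ring. For the fraction of ORAI2 overlapping each marker, rough expectations are 0.6 to 0.8 for agglutinin, 0.2 to 0.35 for rab5, and a lower but nonzero value for ER, which may approach or exceed rab5 in flat regions while staying near its shifted control. If ORAI2 were absent from endosomes, the matching puncta would disappear and rab5 overlap would also fall to chance. The reverse coefficients will differ, and the three values need not sum to one, since the masks overlap and a section samples only part of the cell.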